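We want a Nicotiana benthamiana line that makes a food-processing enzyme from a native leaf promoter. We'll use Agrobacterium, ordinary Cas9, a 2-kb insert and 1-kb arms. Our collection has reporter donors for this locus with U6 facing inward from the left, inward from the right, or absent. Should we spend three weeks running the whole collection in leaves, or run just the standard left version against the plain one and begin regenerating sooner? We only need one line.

Run the whole collection. The shortcut assumes that two mountings of the same part are interchangeable. Whenever they aren't, sampling one tells you little about the other, and you can discard a useful tool because of how it was attached.

For donor-borne U6, they can differ sharply. The forward promoter on the left may match the plain donor, while the backward one on the right gives something like four times its signal. The reason hasn't been established. Your shortcut would quite possibly show a tie, and you'd sensibly pick the simpler construct. But needing only one line doesn't protect you, since a promoterless donor may produce none among a hundred regenerants. Three weeks is cheap beside repeating the tissue culture.

Infiltrate the three donors side by side with the same Cas9 and guides. Check that the reporter has an intron and is in frame, and that guide sites release each entire module. Read them after two days, express each relative to the plain donor, and do this at least three separate times. Support for the right end is limited to one locus, so follow your own ranking when you build the enzyme donor. If the screen falls through, choose right-end reverse U6. Allow about 100 regenerants, which gives a 95% chance of a line if the frequency is 3%, and sequence both junctions from outside the arms.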